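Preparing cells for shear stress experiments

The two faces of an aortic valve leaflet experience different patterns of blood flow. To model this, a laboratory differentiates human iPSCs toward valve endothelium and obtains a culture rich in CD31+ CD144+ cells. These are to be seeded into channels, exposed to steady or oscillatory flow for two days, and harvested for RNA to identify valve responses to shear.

Subtype selection must precede seeding, because CD31 and CD144 also admit vascular cells, whose responses would enter the same measurement. Label the living suspension with antibodies to external epitopes of CD144, LEPR and CLDN5. Within the CD144+ population, reject cells bearing the vascular protein CLDN5, and seed those that are LEPR+ CLDN5−. LEPR covers both valve and chamber endocardium. The traditional marker NPR3 omits valve endothelium and is therefore unsuitable.

Because the procedure is not widely validated, each laboratory should first confirm by qPCR that its selected cells gain ADGRG6 and lose PDGFB relative to the rejected cells.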